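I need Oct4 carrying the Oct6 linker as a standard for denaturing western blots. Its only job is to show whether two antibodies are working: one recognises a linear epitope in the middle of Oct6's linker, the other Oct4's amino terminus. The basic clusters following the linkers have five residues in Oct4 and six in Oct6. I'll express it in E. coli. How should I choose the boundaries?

You're joining sequences right beside a functional motif, where one edit can affect two elements and mislead you about which matters. Indeed, an equal-length swap counted from the homeodomain will carry over the first arginine of Oct6's longer cluster. In reprogramming, that apparently takes the chimera from partly active to inactive, overstating the need for Oct4's linker.

That error requires an inference from the protein's activity, and you will make none. Your standard will be denatured, and both epitopes lie away from the junction. It will contain them with or without the arginine, so even a functionally dead chimera answers your question.

Count back from a conserved homeodomain position, exchange equal lengths covering the linker, and load the product as your standard.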